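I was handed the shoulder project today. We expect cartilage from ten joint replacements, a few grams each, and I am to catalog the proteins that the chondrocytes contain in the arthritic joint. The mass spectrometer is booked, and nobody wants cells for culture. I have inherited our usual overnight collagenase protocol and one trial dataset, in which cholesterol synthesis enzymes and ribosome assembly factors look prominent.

If I rushed ahead, I could label a reaction to isolation as arthritis biology. Live chondrocytes increase both protein groups during digestion, some cholesterol enzymes severalfold, so I cannot interpret that trial dataset at face value.

Could I digest faster and block translation? That would leave signaling and protein breakdown active, and I would lose the short-lived proteins. I need the cells stopped while they are still in their matrix, and I can afford to kill them.

So I will put about 1.5 g of fresh fragments into 0.1% paraformaldehyde for 2 hours at 4°C. I must not borrow histology's 4%, which might hamper recovery. PBS washing comes next, then 0.1% pronase for an hour and 0.1% type I collagenase overnight at 37°C. I should still get free cells and close to 7,000 proteins by LC-MS/MS.

For the first few donors, I will also fix a matched portion after digestion. Early fixation should preserve BNIP3 and CDKN1C and keep HMOX1 low. Without an undigested reference, I will describe my catalog as approximately native.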